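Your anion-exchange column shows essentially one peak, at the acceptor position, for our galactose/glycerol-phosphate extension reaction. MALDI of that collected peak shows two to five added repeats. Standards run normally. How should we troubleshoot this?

Most likely the extension worked and the products are co-eluting with the acceptor. Glycerol-phosphate lengthens retention but galactose shortens it, so on short chains the effects can cancel, even over five or so repeats. That fits your MALDI and normal standards.

Score these reactions on 25% PAGE beside unreacted acceptor and a no-enzyme control. Image fluorescence if labelled, then stain with Alcian blue/silver, which may miss the shortest chains. MALDI isn't quantitative, so the peak could still be mostly acceptor. If conversion is low, increase donors and time before enzyme, since excess enzyme can start chains without acceptor.

Keep anion exchange for single transfers or longer polymer. To check the column separation, run a standard alone and spiked into a quenched reaction. Distortion in the spiked run points to the first cause below.

1. Salt, nucleotides or overloading may be preventing binding, especially if the peak is near the void. Dilute tenfold in starting buffer, inject less and re-equilibrate for ten column volumes. If necessary, desalt on G-10, since spin filters can lose short oligomers.
2. The gradient may be too steep. Start at low salt and make it about four times shallower across the acceptor region, though short products may still overlap. MALDI of the peak's front, middle and tail should show any separation.
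3. A hydrophobic label, if present, may dominate retention. Try 10 to 20% acetonitrile in both buffers, within the column's limits.

If you need the short products separated by HPLC, try HILIC or ion-pair reversed phase, and send us the traces, gradient and sample composition.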